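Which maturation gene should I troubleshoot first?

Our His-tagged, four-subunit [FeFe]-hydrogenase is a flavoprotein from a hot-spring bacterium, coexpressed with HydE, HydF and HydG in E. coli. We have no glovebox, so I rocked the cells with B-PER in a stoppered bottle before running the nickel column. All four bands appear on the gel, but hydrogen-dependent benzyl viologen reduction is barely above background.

Change the lysis first. Detergent protocols can leave such complexes purifiable yet tens of times less active. Sonicate a fresh pellet on ice in nitrogen-saturated buffer containing 1 mM DTT and 2 mM FMN, flushing pellet, suspension and extract with argon. That can protect activity without a glovebox. Purify, then compare activity per milligram with your B-PER material. The evidence covers one enzyme and does not isolate the cause, so adopt the additives together with sonication. Also try buffers with and without fresh dithionite, resin permitting, because some hydrogenases reportedly fade faster without it.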